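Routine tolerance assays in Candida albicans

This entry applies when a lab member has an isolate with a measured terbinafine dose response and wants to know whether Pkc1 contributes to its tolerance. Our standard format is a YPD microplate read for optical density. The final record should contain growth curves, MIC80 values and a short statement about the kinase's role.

The readings come from cultures exposed to an antifungal and a kinase inhibitor together, so they reflect any interference between the compounds as well as the biology.

1. **Select staurosporine for terbinafine.** This step matters most. Cercosporamide, though more selective, can miss Pkc1's contribution here and reportedly makes hypersensitive mutants terbinafine resistant.
2. **Titrate it alone, twofold, from about 5 to 1,000 ng/mL.** Keep the highest dose sparing about 90% of growth, so that toxicity does not mimic sensitization.
3. **Grow gradients with and without inhibitor for 48 hours at 30°C.** Include weakly inhibitory concentrations, which leave room to see enhancement.
4. **Divide blank-corrected OD600 by the matched antifungal-free value, then compare MIC80s.** This accounts for the inhibitor's own effect.
5. **Confirm activity with micafungin, and check compatibility for every drug.** Drugs sharing a pathway can differ, and published evidence is slight. Improved growth at inhibitory doses, or rescue of a hypersensitive strain, calls for another inhibitor.
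6. **Record positives as supportive.** Staurosporine acts on many kinases, so proof requires genetics.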